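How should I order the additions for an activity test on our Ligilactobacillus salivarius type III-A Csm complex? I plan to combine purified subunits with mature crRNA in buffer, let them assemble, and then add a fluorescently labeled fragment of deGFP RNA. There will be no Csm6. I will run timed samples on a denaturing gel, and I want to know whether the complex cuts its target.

Assemble the complex first, as you planned. A head start can hide this kind of Csm's activity when it is expressed in cell-free extract without Csm6 and judged by reporter repression. You are using purified components and looking directly at cut RNA, so preassembly remains appropriate.

Incubate the subunits with crRNA in your RNase-free assembly buffer. If possible, confirm assembly by size-exclusion chromatography or a native gel. Bring the complex to the assay temperature in buffer containing the divalent metal needed for cleavage, usually magnesium or manganese. Start the reaction by adding labeled RNA, keeping the complex in excess for a simple yes-or-no test.

Keep an untreated sample of the RNA, then withdraw aliquots at intervals into formamide loading buffer with EDTA. Heat them, run the gel, and look for defined shorter products accumulating as the full-length band fades.

Run a noncomplementary RNA, a Csm-free reaction and a complex with catalytically dead Csm3 alongside. If products appear only with the active complex and its matching target, conclude that your complex performs guide-directed cleavage.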